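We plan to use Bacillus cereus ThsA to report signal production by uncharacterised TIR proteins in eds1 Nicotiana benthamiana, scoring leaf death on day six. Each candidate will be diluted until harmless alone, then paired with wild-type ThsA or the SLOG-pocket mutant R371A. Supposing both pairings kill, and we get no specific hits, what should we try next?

Toxic candidates would be most people's first thought, but your dilutions take care of that. I would question the control, which assumes that breaking one thing leaves everything else intact. Functions that share parts often fail together. Shuffling a simulated neural network's connections erases its learned wiring, for instance, but probably also destabilises it by leaving some neurons short of inhibition.

Your mutation targets sensing, yet the SLOG domain appears to restrain the NADase too. In these leaves R371A kills without any producer, so you could be discarding real hits.

Treat it as a gain-of-function allele. Express it alone beside unstimulated wild type and measure NAD+ at about 40 hours: greater depletion at comparable protein levels indicates autoactivity. Then rescreen with wild-type ThsA, comparing each candidate with its own catalytic-glutamate mutant, and use ThsA N112A as the inactive control.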